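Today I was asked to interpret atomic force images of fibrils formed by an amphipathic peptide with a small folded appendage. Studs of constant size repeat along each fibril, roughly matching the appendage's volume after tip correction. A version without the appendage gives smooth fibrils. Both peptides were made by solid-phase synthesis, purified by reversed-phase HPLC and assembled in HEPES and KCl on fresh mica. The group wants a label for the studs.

I should assign the studs to the appendage and finish the figure. I would hesitate with a membrane-binding protein grown in cells, because lipid can follow it through purification, decorate repeating sites and disappear when those sites are deleted. Each construct would then need extraction and lipid analysis.

These peptides were chemically synthesized and assembled in simple buffer, so they had no membranes from which to collect lipid. The constant size, matching volume and smooth control support the ordinary reading. I will report the studs' spacing and dimensions with that assignment.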